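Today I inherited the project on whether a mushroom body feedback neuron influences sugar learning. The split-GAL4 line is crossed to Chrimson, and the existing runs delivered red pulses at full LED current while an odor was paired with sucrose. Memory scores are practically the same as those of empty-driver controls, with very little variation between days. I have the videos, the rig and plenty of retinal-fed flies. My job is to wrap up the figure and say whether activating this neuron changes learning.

I will repeat the experiment across a wide range of light intensities, with controls at each, before calling this negative. It is tempting to regard full current as the toughest test, but an activation effect can exist at a low dose and then shrink or reverse at a high one. Feedback in this circuit could do that, as could membrane properties or the flies' response to light. Collecting more of the same runs would leave all of that unexplored.

First, I'll use 1, 5, 20 and 100 percent of maximum output. The dim conditions matter most because I know nothing about them. If only the lowest works, I'll go lower still.

Second, I'll put a power meter at the flies' position, behind the diffuser, and note irradiance, frequency, duty cycle and duration. Only intensity will vary. Multiplying peak irradiance by duty cycle gives me the mean.

Third, empty-driver flies will run alongside experimental flies at every setting, with illumination restricted to the odor and sugar pairing. The control baseline may itself move with brightness.

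Fourth, I'll plot the experimental mean minus the control mean at each dose, with confidence intervals and Holm-corrected tests. To claim that the effect depends on dose, I need the genotype-by-dose interaction. A lone significant point won't establish that.

Fifth, I'll check the videos for slowing or freezing, since flies that cannot move normally give uninterpretable choice scores.

Sixth, I'll retest any promising dose using a fresh cross and, if possible, record the neuron at settings that do and don't affect learning. A second driver or a silencing opsin will need its own series.

The figure will show every dose. Evidence that bright light hides effects is still sparse, so I may find a flat line throughout. For now, the legend will say that no effect was detected at full output and that a contribution remains possible.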